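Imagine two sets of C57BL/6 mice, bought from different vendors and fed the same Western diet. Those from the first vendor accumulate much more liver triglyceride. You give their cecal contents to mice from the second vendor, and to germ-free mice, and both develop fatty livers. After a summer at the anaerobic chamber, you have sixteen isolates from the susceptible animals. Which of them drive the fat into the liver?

Those transfer results arose because hundreds of species arrived together, the driver along with anything it depends on. Purify the driver and you strip away that company. In a germ-free mouse, or one from the second vendor, it may now do nothing.

So where would you find its partners? Look in the susceptible colony. Give those mice an antibiotic that abolishes the trait but leaves some of the community standing. You might try two weeks of vancomycin at 0.25 g/L in the water. Sequence to see what survives, since killing the partners could hide your driver, and make sure the trait stays away for the length of the experiment.

Now stop the drug, gavage each group with one isolate daily for eight days, and begin the diet. Two saline groups from the same colony set your scale: untreated mice mark the top, and antibiotic-only mice mark the bottom. Divide an isolate's rise above the bottom by the gap between them, and you have the fraction restored.

The partner explanation is still tentative, because poor engraftment can look similar. Check feces for colonization.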